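A label placed in a living system becomes one of its treatments. I've been reading about fission yeast, where the reporter Lifeact-GFP can partly repair a polarity mutant's shape, probably through its effects on actin. A supplement may then seem useless because the label has already done some of its work.

In Arabidopsis, MitoTracker Red can make mitochondria look longer than protein markers do, possibly through membrane voltage changes or nonspecific binding. Stained controls agree with one another because all share the distortion. Neither problem shows until the label is left out.

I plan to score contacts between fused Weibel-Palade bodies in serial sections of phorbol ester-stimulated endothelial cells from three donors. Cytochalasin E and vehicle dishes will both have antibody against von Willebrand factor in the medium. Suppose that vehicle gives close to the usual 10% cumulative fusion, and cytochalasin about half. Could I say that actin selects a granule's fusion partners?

Again, every group would be functioning with a label attached. My antibody binds departing cargo, as the reporter binds actin and the dye stains mitochondria. The plant comparison is imperfect, though, because checking the label on untreated cells would not expose my problem. As with the yeast, I need to know whether it changes the response to treatment. Otherwise I'd assign to actin an increase that takes two reagents.

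Antibody alone adds little, so my normal-looking control would prove nothing. Cytochalasin alone leaves granules open for minutes and doesn't raise cumulative fusion. Together they produce the large increase, probably because obstructed cargo stalls clathrin-mediated retrieval.

I'll make no claim about partner selection. Each donor needs two further dishes, drug and vehicle stimulated without antibody. I'll label all four after fixation with antibody and 10 nm gold, without permeabilisation, and report the difference between the two new dishes as the effect of disrupting actin.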